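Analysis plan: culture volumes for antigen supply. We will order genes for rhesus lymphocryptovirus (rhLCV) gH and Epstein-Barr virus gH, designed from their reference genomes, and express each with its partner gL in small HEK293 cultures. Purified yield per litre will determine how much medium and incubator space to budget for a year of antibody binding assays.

Before ordering, we will translate the rhLCV design and align it around residue 614 with gH from PX501811, an infectious clone of the reference strain. RefSeq NC_006146.1 has five different residues there in place of the clone's four. Its gH reportedly expresses far worse from mammalian constructs, so a pilot using it could inflate the whole budget. Routine insert verification would miss this, because the insert would match its design. We will order the PX501811 version and calculate each antigen's culture volume as the mass required divided by its own pilot yield.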